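Can a modification defeat the experiment it was made for? Yeast researchers remove lysines from a reporter protein so that stalled copies survive to form aggregates. GFP treated this way becomes scarce, possibly from misfolding, and under-reports aggregation. Non-stalling versions expose the shortage. Any engineered test system may have lost an ordinary ability on which the readout depends.

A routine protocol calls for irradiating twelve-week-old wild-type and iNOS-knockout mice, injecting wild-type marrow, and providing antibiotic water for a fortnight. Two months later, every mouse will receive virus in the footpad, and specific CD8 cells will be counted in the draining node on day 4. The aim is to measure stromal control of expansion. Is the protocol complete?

The engineered system here is the knockout chimera, and nothing in the protocol tests its ordinary abilities. A reporter must accumulate before it can aggregate, and a node must accumulate precursors before it can expand them. A shortage at the first stage will be read as failure at the second, making iNOS appear necessary for a response that it restrains in intact mice.

The match is imperfect in one useful respect. The trouble requires two changes together: on the little evidence available, iNOS-deficient mice trap lymphocytes normally when intact, but can stop doing so after irradiation and transplantation. The check must therefore be made in the chimeras themselves.

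Complete the protocol by adding unirradiated mice of both genotypes and leaving some animals in every group uninfected. For each group, calculate the ratio of infected to uninfected geometric mean node cellularity, then repeat with bystander lymphocytes alone. A ratio near one, when controls swell, means that trapping has failed and that the specific counts cannot be read as expansion.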